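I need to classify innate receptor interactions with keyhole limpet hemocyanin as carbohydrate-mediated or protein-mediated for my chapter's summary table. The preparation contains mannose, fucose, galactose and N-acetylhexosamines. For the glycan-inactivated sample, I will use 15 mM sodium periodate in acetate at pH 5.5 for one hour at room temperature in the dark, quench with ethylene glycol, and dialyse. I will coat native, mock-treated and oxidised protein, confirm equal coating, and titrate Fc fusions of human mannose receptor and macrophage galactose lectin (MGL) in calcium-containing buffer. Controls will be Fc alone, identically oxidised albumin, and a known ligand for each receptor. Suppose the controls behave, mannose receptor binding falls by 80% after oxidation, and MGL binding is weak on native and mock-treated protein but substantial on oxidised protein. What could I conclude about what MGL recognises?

A gain in binding needs more explanation than binding that merely survives. Equal coating rules out there being more oxidised protein in the wells, and the mock treatment clears the acetate and dialysis. The 80% fall in mannose receptor binding tells me that periodate damaged the sugars that receptor uses. Does it tell me that the sugars MGL uses are gone?

Periodate cleaves between adjacent carbons bearing free hydroxyls, so terminal mannose, fucose and galactose are vulnerable. An N-acetylgalactosamine substituted at position 3 has no such pair and survives. That matters because GalNAc is MGL's preferred sugar, and this hemocyanin carries it beneath galactose in just that linkage. My treatment could therefore destroy the cap while preserving a potential ligand. MGL needs the GalNAc's 3 and 4 hydroxyls free, so the oxidised remnant would also have to come away. I have no deliberate hydrolysis step, but partial loss during handling could be enough for a dimeric receptor binding a huge, repetitive protein.

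Oxidation also leaves aldehydes, which can capture proteins through their lysines. Albumin is essentially unglycosylated and would acquire few, so its silence reassures me little. Fc alone staying negative on oxidised hemocyanin is better evidence, and together with the low mannose receptor signal it makes indiscriminate capture unlikely. A newly exposed protein surface remains possible, but it requires an unusual activity from a lectin whose usual sugar may still be present.

If I treated this sample as free of recognisable glycan, I would enter MGL as protein-mediated when the new signal might be entirely carbohydrate-dependent. I favour exposed or altered glycan, though only moderately, and any such ligand would say little about the native protein.

I will record MGL as binding native hemocyanin weakly, with an oxidation-induced interaction of unresolved specificity. Before classifying it, I will compete the binding with free GalNAc, using mannose as the comparison sugar. Selective inhibition would implicate the carbohydrate-binding site and justify an entry of probably carbohydrate-mediated, for the oxidised material only.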